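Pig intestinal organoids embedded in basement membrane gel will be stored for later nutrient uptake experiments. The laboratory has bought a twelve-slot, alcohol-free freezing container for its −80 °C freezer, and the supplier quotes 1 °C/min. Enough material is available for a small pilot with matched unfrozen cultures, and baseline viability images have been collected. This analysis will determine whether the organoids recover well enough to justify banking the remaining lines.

Record the container's real cooling curve before any organoids enter it, because similarly advertised products can vary roughly threefold in cooling time. Probe one vial of freezing medium among eleven filled vials, logging each minute on four occasions. Aim for about half an hour from −10 to −40 °C, adding insulation and repeating if cooling is too quick.

Base the banking decision on growth, secretion and death through day four against unfrozen controls, since day-one staining can overlook injury. Evidence from other cultures may not transfer to organoids, which makes this pilot essential.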